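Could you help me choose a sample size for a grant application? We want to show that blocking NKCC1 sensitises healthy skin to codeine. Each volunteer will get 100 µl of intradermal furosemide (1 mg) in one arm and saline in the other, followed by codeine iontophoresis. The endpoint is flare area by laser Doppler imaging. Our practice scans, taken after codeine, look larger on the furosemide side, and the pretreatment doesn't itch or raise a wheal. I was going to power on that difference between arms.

That difference could appear with no sensitisation at all, so you would be powering for the wrong quantity. Skin can flare substantially without itching or whealing. Saline at your volume gives around 3 cm², and your furosemide dose adds another 3–4 cm², which might explain everything you have seen. Those sizes rest on little evidence, and findings elsewhere are mixed, so base the application on your own pilot.

1. Add furosemide alone and saline alone, in equal volumes on opposite arms. This is the essential change. Include 0.1 mg too if you can, to check that the excess rises with dose.
2. Image about 25 cm² before injecting and once a minute for ten minutes afterwards. Extend the scans if your codeine readings fall later.
3. Give each site a threshold equal to its baseline pixel mean plus two standard deviations. Count the contiguous pixels above it around the injection and multiply by pixel area. Follow drug minus saline over time in each person, and score itch and wheal separately.
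4. Run both codeine conditions in the same people. At matched times, calculate D = (furosemide with codeine − saline with codeine) − (furosemide alone − saline alone).
5. Power on D. If s is its standard deviation across volunteers and δ is the smallest interaction worth detecting, n ≈ 7.85 × (s/δ)² gives 80% power at a two-sided 5% level. Add a few volunteers, since this approximation runs low for small samples.

State in the application that overlapping areas need not add linearly, so D requires cautious interpretation. I would also soften the NKCC1 claim. Injectable furosemide is alkaline, which saline does not control for. A pH-matched vehicle would help test the formulation, and a locally anaesthetised site would help test whether nerves are involved.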